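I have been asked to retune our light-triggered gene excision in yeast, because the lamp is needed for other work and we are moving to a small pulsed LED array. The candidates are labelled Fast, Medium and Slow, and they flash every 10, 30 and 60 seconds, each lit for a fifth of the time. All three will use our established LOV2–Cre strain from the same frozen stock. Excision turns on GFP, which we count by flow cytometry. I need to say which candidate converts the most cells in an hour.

The word "retune" makes me think of photocycle mutations. If I were changing LOV2 residues to speed or slow recovery, I would expect more dark activity, and I would doubt that rates from the isolated domain carried over. The evidence for that is narrow and labs differ, so I would check each mutant against its parent with and without light.

But Fast, Medium and Slow are lamp programs. Every well contains the same protein, so no candidate can have a differently damaged switch. An ordinary comparison with a shared dark control will do.

First, I will grow three independent cultures in darkness and divide each among the three programs, a covered control and a saturating exposure. That last sample gets enough light for conversion to plateau, which gives me the ceiling. Plasmid loss may keep it below 100%.

Second, I will match peak intensity, cell density and temperature, and rotate the well positions between runs. The programs already deliver equal total light over the hour.

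Third, I will give all samples the same time in darkness for GFP to appear, keep total growth time equal, and count them with one gate.

Fourth, I will calculate induction as (light − dark)/(ceiling − dark), using each culture's own controls for all three programs. I will report the dark fraction alongside it.

Finally, I will compare the programs within each culture and report the mean differences with their uncertainty. Longer gaps may lower conversion because the enzyme switches off between flashes, and that would be a real effect of the schedule.

I will recommend the program with the highest induction, or the most convenient one if they cannot be distinguished. I do not need a variant screen or a deactivation model to make that choice.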